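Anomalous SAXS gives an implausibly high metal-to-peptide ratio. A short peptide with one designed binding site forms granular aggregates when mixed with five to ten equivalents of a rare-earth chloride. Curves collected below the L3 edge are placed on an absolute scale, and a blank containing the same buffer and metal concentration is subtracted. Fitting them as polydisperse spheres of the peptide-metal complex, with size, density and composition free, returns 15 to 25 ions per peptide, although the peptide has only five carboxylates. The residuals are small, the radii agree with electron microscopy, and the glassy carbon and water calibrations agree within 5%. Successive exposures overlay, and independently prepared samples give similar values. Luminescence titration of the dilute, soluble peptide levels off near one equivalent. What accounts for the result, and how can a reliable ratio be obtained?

Most likely, the fit is counting salt accumulated in the aggregates as bound metal. A homogeneous sphere credits every ion to the peptide, and the blank removes only bulk salt. Five carboxylates neutralize fewer than two trivalent ions, so such loading requires other anions. Hydroxide or carbonate can also coprecipitate near neutral pH, or phosphate if present.

Mass balance is a useful check: with ten equivalents added, 20 ions per peptide requires that at most half the peptide be aggregated.

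Refit the nonresonant, cross and resonant terms together, using spheres of three intermixed components: peptide·Lnₓ, peptide-free LnCl₃ and water. Give each solute its own density and volume fraction, and report only x as bound. Merely adding chloride to the complex still counts every ion.

Parameter degeneracy also matters. The phases share one form factor, so scattering alone cannot uniquely divide the metal or prove the salt is there. Fix the aggregated peptide concentration and partial specific volume independently, keep densities and fractions plausible, and map chi-squared against x while refitting the rest. Report how x depends on your bounds.

To check, ultracentrifuge a sample and analyze both pellet and supernatant, measuring metal by ICP-OES and peptide by UV absorbance or amino acid analysis. Wash the pellet briefly, since weighing corrects for trapped liquid but not accumulated salt. Analyze the washes too, because washing can strip bound metal. A persistently high ratio suggests coprecipitation: repeat in fresh MES near pH 6, adding one to five equivalents slowly, and look for a plateau.

If the ratio remains model dependent, report the chemical analysis. It may legitimately exceed one, because luminescence mainly reports the designed site and can miss bridging ions.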